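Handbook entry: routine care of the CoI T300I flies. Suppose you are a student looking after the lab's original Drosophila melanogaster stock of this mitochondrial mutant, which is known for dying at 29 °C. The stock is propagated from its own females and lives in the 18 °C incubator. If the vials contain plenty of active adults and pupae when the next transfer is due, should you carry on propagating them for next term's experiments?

Yes. Healthy T300I flies call for investigation when they survive at 29 °C, particularly after the mutation has been remade in another maternal line. Lethality requires leucine at CoIII residue 109, and the proline found in most stocks rescues it. Here you have the original maternal line at 18 °C, where the leucine-bearing mutant is healthy. Thriving vials are exactly what you should expect, and they give no reason to suspect a suppressor.

1. Check the vial label and incubator setting as you would at any transfer. This stock should stay at 18–22 °C, the range in which it can be maintained in good health.

2. Prepare fresh food vials, labelled with the stock name and date. Label them before moving flies so that they cannot be confused with neighbouring stocks.

3. Transfer a good number of adults of both sexes from the stock itself. Its females pass on the mtDNA, so T300I and the leucine travel together into the next generation.

4. Keep stray flies out, and do not top up a vial with females from another stock. Their offspring would carry their mtDNA instead of the mutant's.

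5. Return the new vials to 18 °C and retain the previous set until larvae appear. Development is slow at this temperature, and the old vials are your backup if a transfer fails.

6. Record the transfer and the condition of the culture. Good health needs no extra sequencing, replacement donor or special cross.

7. When next term's experiments begin, move only the experimental flies and their controls to 29 °C. That is where mutant adults die within five days and developing mutants fail to emerge, so the breeding stock must stay cool.

For now, transfer the flies on the usual schedule and keep propagating the stock.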